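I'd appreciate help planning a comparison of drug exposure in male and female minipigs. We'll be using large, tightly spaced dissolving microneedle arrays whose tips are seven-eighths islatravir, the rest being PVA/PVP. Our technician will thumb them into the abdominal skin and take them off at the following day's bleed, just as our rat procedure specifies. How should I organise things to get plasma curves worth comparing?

As scheduled, both sexes would absorb next to nothing, under 1% of the load. A day suffices in rats, but living minipig skin can take at least twice that to dissolve these tips of poorly soluble drug, so your technician would be discarding most of the dose.

Secure the arrays under a covering for 48 hours in every animal, and sample for five days or longer. Uptake will be far higher but can differ about tenfold between individuals, from roughly 5% to 60%. Fix wear at two days and size your groups for that spread.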